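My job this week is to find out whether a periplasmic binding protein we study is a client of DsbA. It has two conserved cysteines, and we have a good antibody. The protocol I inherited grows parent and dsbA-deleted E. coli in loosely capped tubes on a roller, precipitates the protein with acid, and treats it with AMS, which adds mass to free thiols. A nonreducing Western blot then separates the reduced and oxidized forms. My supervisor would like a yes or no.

What would an oxidized band in the mutant tell me? From a roller culture, it would tell me very little. For a stable protein, the reduced share is about the oxidation half-time divided by the sum of that half-time and the doubling time. If air closes this disulfide within minutes and the cells double hourly, only around a tenth will shift. I could wrongly answer no.

I therefore need four cultures: both strains on the roller, and both in brim-full, tightly closed screw-cap tubes of MOPS-glucose. A small inoculum will ensure that most of the protein is made once oxygen is scarce. I'll monitor sacrificial tubes, harvest during growth, and bring samples to 10% ice-cold TCA the moment the caps come off.

I'll run a fully reduced, AMS-treated marker and compare reduced/(reduced + oxidized) between strains under each condition. Since the evidence for this approach is modest, I'll also probe OmpA, which should shift most in the closed mutant culture. If our band disappears, I'll consider degradation. If it shifts only in the closed mutant culture, I'll report DsbA dependence under oxygen limitation.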